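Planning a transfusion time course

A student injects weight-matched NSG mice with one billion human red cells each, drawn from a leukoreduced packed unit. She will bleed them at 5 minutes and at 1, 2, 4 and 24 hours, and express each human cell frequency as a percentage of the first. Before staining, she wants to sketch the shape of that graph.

She should sketch an ordinary falling curve. A climb above 100% is expected with unwashed, leukocyte-enriched whole blood, where cells already sequestered at 5 minutes appear to return over the next few hours. Her cells come from a leukoreduced packed unit, so that rebound is not expected.

She can calculate 100 × later frequency ÷ 5-minute frequency as planned, labeling it percent of baseline. The line should pass 50% at roughly 4 hours and approach zero by 24. That timing varies widely and rests on limited evidence, so her own bleeds should settle it.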